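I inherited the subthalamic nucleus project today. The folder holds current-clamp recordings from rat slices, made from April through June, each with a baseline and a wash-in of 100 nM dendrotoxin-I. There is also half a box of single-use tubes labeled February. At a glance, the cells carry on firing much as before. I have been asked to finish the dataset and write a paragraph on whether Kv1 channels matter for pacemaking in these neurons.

My first impulse is to patch more cells and shrink the error bars. But those tubes date from February, and dendrotoxin may fade within weeks even when properly dissolved and frozen. Single-use tubes are no guarantee. If the stock is weak, extra cells will only give me a more precise underestimate.

So the reagent comes first. I will list its age at every recording and plot effect size against age. A downward trend would suggest decay, though a flat line will say little, since everything was old by April.

Next I will run a leftover tube through the same perfusion lines onto Purkinje cells, where spontaneous inhibitory currents should increase. Success would support the spring data. Failure would not tell me when the activity went, and I would have to start again with fresh toxin.

For a new batch, I will log the dissolution date, fix exclusion rules in advance, and aim to finish within four weeks. That limit comes from one lab's hindsight, without a decay curve, so I will rely more on positive controls run alongside.

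I also need sensitivity. Judging by cerebellar nuclear neurons, threshold might fall just 1.5 to 4 mV and firing rise 15 to 20 percent. In my subthalamic recordings I will block fast synaptic transmission, since the toxin alters release, and measure spontaneous rate with no injected current. Then I will add steady current to regain the baseline interspike voltage, so sodium channel inactivation cannot mask the shift. I will average at least 50 peak-aligned spikes per condition and read threshold at 10 V/s.

Increasing one-second steps will give me the maximum sustained rate over the last 200 ms, which could fall even if pacemaking speeds up. I will inspect each cell too, because opposite changes in spike width or interspike voltage can cancel.

I can write "little contribution to somatic firing" only with proven toxin and confidence intervals excluding meaningful effects. Otherwise I will give the measurements and stock ages and call it inconclusive.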